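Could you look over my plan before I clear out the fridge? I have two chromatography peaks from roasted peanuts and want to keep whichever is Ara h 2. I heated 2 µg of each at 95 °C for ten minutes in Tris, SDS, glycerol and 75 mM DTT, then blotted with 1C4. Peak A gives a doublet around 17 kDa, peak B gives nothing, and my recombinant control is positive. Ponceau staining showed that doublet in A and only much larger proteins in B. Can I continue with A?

The antibody 1C4 can overlook natural Ara h 2 from roasted peanuts when the protein is blotted without reduction, even as a recombinant control shows up normally. Your samples were heated in 75 mM DTT, so they were already reduced and that concern does not apply. You can read this membrane in the ordinary way and continue with A.

Its doublet falls where the two isoforms belong, at about 16–18 kDa, and antibody binding supports the assignment. Peak B transferred, as the Ponceau stain shows, but has neither a stained band of that size nor an antibody signal. There is no reason to repeat the blot in a different buffer or to obtain patient serum.

1. Pool the tubes from peak A, measure the concentration and freeze aliquots.
2. Record peak B as having no detectable Ara h 2 at this loading, which does not exclude traces.
3. Save the images along with the buffer composition.
4. If you need a yield, calculate it from a protein assay, since intensity against the recombinant band is not a reliable measure.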